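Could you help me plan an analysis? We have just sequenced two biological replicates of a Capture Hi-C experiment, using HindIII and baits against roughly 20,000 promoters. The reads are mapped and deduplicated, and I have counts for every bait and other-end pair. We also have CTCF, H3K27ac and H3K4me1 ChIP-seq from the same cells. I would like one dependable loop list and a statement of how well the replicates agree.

The decision that matters most is what counts as a match. Sparse sampling often places the same loop several fragments apart in good libraries. Expect identical-fragment agreement below 10% with ChiCMaxima, approaching 20% with CHiCAGO and up to about 50% with GOTHiC. A higher figure need not indicate better loops.

1. Discard trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.

2. Call local maxima in each replicate, as ChiCMaxima does. Smooth each bait's counts within 1.5 Mb by loess with span 0.05, then search sliding windows of 20 covered fragments. Window size is the most influential calling setting, so try 50 too. Larger windows yield fewer, better-supported calls but favor short distances.

3. Retain maxima whose smoothed signal exceeds exp(mean(ln count)), calculated over that bait's covered fragments in the same 30 kb distance bin.

4. Measure how far each call lies from the closest call for that bait in the other replicate. Use the distribution to choose your tolerance, beginning at 20 kb, or about five HindIII fragments.

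5. Keep calls supported within that distance in both replicates. Report exact and tolerant agreement, and state the denominator. Roughly 35-40% at 20 kb is a guide for ChiCMaxima, but it rests on limited evidence and is no pass mark.

6. Overlay quantile-normalized, smoothed profiles to see whether unmatched calls occupy shared peaks.

7. For each ChIP-seq target, divide the fraction of called other ends overlapping peaks by the corresponding fraction of all mappable non-bait fragments. Compare this enrichment at zero tolerance and your chosen tolerance, treating it as indirect evidence of accuracy.

Labs have had mixed results, so also evaluate CHiCAGO under identical matching rules. If you adopt it, run the replicates jointly for the final list.

A 20 kb tolerance cannot single out an enhancer. Local maxima also carry no significance or strength score, their sensitivity is unknown, and this plan is unsuitable for tiled captures or ultra-long-range contacts.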